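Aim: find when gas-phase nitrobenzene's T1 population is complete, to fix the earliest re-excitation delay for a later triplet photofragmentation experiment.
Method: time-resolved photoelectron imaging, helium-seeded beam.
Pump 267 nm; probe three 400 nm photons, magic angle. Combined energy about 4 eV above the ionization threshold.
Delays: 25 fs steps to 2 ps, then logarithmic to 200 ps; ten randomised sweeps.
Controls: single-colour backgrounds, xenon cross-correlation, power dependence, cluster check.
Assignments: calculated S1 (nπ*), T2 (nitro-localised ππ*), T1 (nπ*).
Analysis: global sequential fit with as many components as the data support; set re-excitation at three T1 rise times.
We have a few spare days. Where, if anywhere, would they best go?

Four electronvolts above threshold sounds generous, but that figure belongs to the molecule just after excitation. The pump supplies about 4.6 eV and the probe 9.3 eV, against an ionization energy near 9.9 eV. By the time population reaches T1, roughly 2 eV has become vibrational energy, which will mostly stay in the nuclei on ionization.

The relevant threshold also moves. The lowest cation states have holes in the ring π orbitals, whereas removing the excited electron from an nπ* state leaves a hole in an oxygen lone pair, at around 11 eV. Nitro-localised T2 likewise correlates with a higher cation state. Starting from a triplet near 3 eV, I have only about an electronvolt to spare, and distortion of the nitro group could consume that. T1 might therefore be faint, or visible only at certain geometries.

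Would anything planned reveal this? The backgrounds, cluster check and power dependence establish that the signal comes from the intended molecule and photon order. Xenon fixes the instrument response, and randomised sweeps deal with drift. The delay grid covers both femtosecond and picosecond steps, so extra points or sweeps would buy little. Yet all of that could be satisfactory while population slides out of the probe's reach. A sequential fit would still return tidy constants, and its last visible component could be labelled T1 when it actually represents T2 or motion within a state. Tripling that rise time would then put the second pulse too early. Even a correct constant gives about 95% completion, but that is a small matter beside timing the wrong process.

I would spend the spare days repeating a reduced set of delays with a substantially more energetic probe, such as two 200 nm photons, giving 12.4 eV. Two 267 nm photons would merely supply the same 9.3 eV. If the wider window shows the same rise and no additional band, I would keep the planned delay. If it reveals a later-growing band at higher binding energy, I would revisit the T1 assignment and set re-excitation from that slower rise.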